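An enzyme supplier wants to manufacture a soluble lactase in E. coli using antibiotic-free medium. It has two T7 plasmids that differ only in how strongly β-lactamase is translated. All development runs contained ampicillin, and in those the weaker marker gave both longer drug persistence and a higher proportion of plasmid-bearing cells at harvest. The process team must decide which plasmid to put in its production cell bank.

Let x be the ratio of plasmid-free cells to carriers, so retention is R = 1/(1 + x). Once the drug stops inhibiting growth, and neglecting new losses, x grows roughly as x₀exp(st), where s is the plasmid-free growth advantage and t is time without selection.

A weaker marker could shorten t by preserving ampicillin, or lower s by easing burden. Only the second benefit transfers to antibiotic-free manufacture. Assuming the first could mean rejecting a plasmid whose entire advantage would have transferred.

Make t equal by omitting ampicillin. Grow both plasmids with and without drug and inducer, sampling from induction through harvest and overnight. Estimate R as selective divided by plain colony counts, on plates verified to kill only noncarriers. Calculate D = R(weak) − R(strong) in each medium, and check the inhibitory period directly.

If D persists without drug, retention favours banking the weak marker. If D vanishes, retention gives no reason to prefer it. Burden remains an inference, and benefits vary between proteins, so measure lactase yield before committing.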